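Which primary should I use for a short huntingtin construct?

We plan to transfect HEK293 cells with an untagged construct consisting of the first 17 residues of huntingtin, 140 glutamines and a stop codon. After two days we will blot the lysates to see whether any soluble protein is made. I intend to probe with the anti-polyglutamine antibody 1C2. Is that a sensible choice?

Best answer: Yes, 1C2 suits this construct.

The time to hesitate is when you are blotting brain from truncated 140Q knock-in mice for exon 1-sized huntingtin. In that material, 1C2 can miss the fragment despite its long repeat, while mEM48 detects it. Labs differ on this, so people doing that experiment should start with mEM48 and check it against wild-type and repeat-matched exon 1 lysates.

However, mEM48 needs an epitope just after the proline-rich region of human exon 1. Your protein stops at the end of the glutamines, before that region even begins. It could be abundant and still give you an empty mEM48 blot. The expanded repeat, which 1C2 recognizes, makes up most of your construct.

Run your lysate beside an equal amount from cells given empty vector, and look for a band that appears only with the construct. Long glutamine tracts migrate anomalously, so don't reject a band just because it misses the calculated mass. Go ahead and probe with 1C2.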